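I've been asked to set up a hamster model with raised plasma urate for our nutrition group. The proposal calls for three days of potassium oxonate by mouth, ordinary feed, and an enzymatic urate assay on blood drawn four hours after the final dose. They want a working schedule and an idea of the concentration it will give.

First I'll compare oxonate with saline, sampling one, two, four and eight hours after the last gavage, with feeding and handling matched. I can't presume a rise: chow-fed ICR mice show none detectable at four hours after up to three days of 1.5 g/kg twice daily. That may or may not carry over to hamsters, and even mouse results vary between labs. Supplementing each dose with 1.5 g/kg inosine takes those mice to about 120 µM. I'll keep oxonate alone if it delivers enough, and otherwise try adding inosine.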